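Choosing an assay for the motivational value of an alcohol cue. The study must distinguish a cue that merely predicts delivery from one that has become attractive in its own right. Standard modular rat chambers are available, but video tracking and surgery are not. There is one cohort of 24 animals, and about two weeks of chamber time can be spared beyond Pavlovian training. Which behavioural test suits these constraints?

I would use a conditioned reinforcement test, in which rats learn a new response that produces the cue without alcohol. Port entries show that a cue predicts delivery, whereas working for the cue shows that it has acquired value.

Assign 12 rats to paired training and 12 to explicitly unpaired training, matched on home-cage alcohol intake. The unpaired group matters because rats will respond for lights and sounds that have never signalled anything. Check that the alcohol is actually drunk during training, and keep the test devices covered or out of the chamber so that the response is new.

At test, offer two nose-poke holes with the active side counterbalanced. Each active poke produces the cue for about 3 to 5 seconds, and inactive pokes do nothing. Run four daily sessions of 30 minutes, starting a day or two after training, and record cues earned as well as pokes. The evidence you want is a larger active over inactive preference in paired than in unpaired rats. Responding fades as the cue extinguishes, but with alcohol cues the preference may appear only in some later sessions, even after brief habituation to the holes. This delay may not hold in every setup, so check it by planning to analyse group, hole and session together across all four days.

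The best alternative is sign-tracking, which is preferable if you mainly care about approach to the cue or individual differences. Insert a retractable lever for 10 seconds before each delivery, and compare lever deflections with port entries, neither of which needs video. With alcohol, sign-tracking can take several weeks to emerge, so it belongs within training. If you have not yet chosen your cue, use the lever and later let rats poke for its brief insertion, which gives you both measures from one cohort. Plan to compare sign-trackers with the other paired rats, since only they may work for it.

Pavlovian-to-instrumental transfer is better for asking whether the cue energises alcohol seeking, but instrumental training would take most of your two weeks. I would keep the spare days for reminder conditioning and a retest.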